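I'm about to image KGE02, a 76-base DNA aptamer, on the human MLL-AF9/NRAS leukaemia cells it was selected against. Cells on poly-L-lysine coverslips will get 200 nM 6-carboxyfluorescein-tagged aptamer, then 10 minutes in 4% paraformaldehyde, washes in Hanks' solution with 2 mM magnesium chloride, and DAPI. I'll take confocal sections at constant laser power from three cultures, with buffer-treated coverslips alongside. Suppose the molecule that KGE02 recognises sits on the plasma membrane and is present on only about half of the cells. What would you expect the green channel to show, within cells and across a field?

Buffer-treated coverslips measure autofluorescence but cannot reveal DNA sticking non-specifically. Could that hide your pattern? At 200 nM with washing, sticking to intact cells is usually faint, and it would affect cells with and without the target alike. Dead cells can take up plenty, but their filled interiors are easy to recognise.

I would therefore expect a thin, possibly patchy green ring around positive cells in mid-cell sections, outside the DAPI-stained nucleus, with little cytoplasmic signal. Sections grazing the top or bottom will show a cap or disc. Across a field, roughly half the cells should have rings, while their neighbours stay near background, with similar proportions in all three cultures.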